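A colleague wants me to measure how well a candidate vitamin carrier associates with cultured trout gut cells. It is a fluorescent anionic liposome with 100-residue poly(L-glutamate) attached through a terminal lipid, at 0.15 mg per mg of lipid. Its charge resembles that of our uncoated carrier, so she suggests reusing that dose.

End attachment at nearly maximum loading catches my eye, because it can make this polymer a shield despite the similar charge. I provisionally expect tenfold less association, whereas adsorption over poly(L-arginine) might give tenfold more. Those estimates come from one ovarian cancer line, and grafted hyaluronan can increase uptake in CD44-rich liver cancer cells, so I cannot generalise to trout. I will test 1, 3, 10 and 20 times her dose beside uncoated carrier. The coated-to-uncoated ratio of background-subtracted, brightness-corrected signal per dose, below saturation, gives r. Then I will try her dose divided by r.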